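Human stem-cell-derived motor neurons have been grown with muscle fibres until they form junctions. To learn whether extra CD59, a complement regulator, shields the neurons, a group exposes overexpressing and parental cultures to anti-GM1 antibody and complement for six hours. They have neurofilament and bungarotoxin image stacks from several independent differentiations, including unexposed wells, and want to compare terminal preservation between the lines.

Fluorescence over a junction is produced by antibody bound to the neurofilament protein lying there. Summed signal is therefore roughly stained length multiplied by brightness per unit length.

Now imagine cutting a branch into ten pieces and leaving them in place. Length and brightness barely change, so intensity, coverage and positive counts barely change either. Complement injury can do just this before any protein is cleared. The property that has changed is connectedness, and the measurement must capture it.

This leads to the following procedure.

1. Examine exposed and unexposed pilot wells and fix reference images. Support for this approach is slim and comes from mouse diaphragm, and cultured axons may be irregular anyway. If exposure erases the stain, signal will serve.
2. Otherwise, select at least 100 receptor clusters per condition in each differentiation, viewing only bungarotoxin.
3. With labels hidden, inspect every plane and record continuous, fragmented or absent staining.
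4. Compute 100 × continuous / all clusters, never adding fragments to the numerator.

Show all categories, with differentiations as replicates. Compare each line with its unexposed wells, since some clusters were never innervated.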